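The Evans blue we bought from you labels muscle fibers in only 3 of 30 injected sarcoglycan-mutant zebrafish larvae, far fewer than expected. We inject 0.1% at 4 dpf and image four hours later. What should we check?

My best bet is that few fibers are leaking yet, since sarcoglycan mutants can be mild at 4 dpf. Your concentration and timing are standard. First look at the trunk vessels in the red channel, because bright vessels largely clear both the dye and the injection.

1. If vessels are bright but fibers are dark, load the muscle. Once injected larvae recover, let them swim in about 1% methylcellulose for an hour, rinse, and image at four hours. Include siblings, and shorten the challenge if they label too.
2. If vessels are dark, the dye probably went into the yolk. Inject about 5 nl into the common cardinal vein with 10 kDa FITC-dextran, and score only larvae with fluorescent circulation.
3. If these came from a heterozygous incross, genotype them. You would expect only seven or eight homozygotes, making three positives reasonable.
4. If dextran circulates but the red signal is weak, try excitation near 620 nm with emission around 680 nm, and make fresh, filtered dye. Send us the lot number if it stays faint.

For a positive control, nick a few tail somites with a needle after injection, which should label the injured fibers. Image live, because processing can wash out signal. If mutants stay negative after loading, try older larvae, approval permitting, and compare birefringence and phalloidin staining.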